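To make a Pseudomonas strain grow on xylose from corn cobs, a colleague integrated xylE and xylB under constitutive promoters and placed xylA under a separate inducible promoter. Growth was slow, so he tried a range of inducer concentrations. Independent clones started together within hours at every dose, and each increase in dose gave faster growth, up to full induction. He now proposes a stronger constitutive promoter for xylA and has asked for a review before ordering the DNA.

Raise xylA expression as proposed. Growth improves whenever that one gene is induced further, which is good evidence that the isomerase limits the rate.

A different pattern would have called for caution. When a transplanted sugar pathway produces long, variable lags, the cultures that eventually grow may be mutants that have disabled or weakened something harmful. In P. taiwanensis with a XylE-containing xylose module, for instance, E. coli araE impairs arabinose growth even in single copy under native regulation, while araCBAD alone supports good growth. Adding expression in such a case can deepen the problem. His clones start promptly and together at every dose, so there is no reason to hunt for escape mutations.

The work can follow the usual steps.

1. Choose a few constitutive promoters, ranging from about the fully induced strength to somewhat above it.
2. Put each ahead of xylA at the same chromosomal site, starting from the frozen parent. Leave xylE and xylB unchanged so that any effect can be assigned to xylA.
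3. Confirm the constructs by sequencing, and keep several independent clones of each.
4. Prepare matching precultures, wash them, and inoculate xylose and glucose media at equal OD. Include the fully induced original strain.
5. Calculate each rate as the slope of ln(OD) against time during exponential growth, using blank-corrected readings. Record the lag separately.
6. Keep the weakest promoter that reaches the best xylose rate with a short, consistent lag and normal glucose growth.
7. Move that design into the production strain and confirm its growth there.

Different labs get mixed results with transplanted pathways, and a level tolerated by one host may not suit another. He should check each new construct on xylose itself, since healthy glucose curves can hide a defect. The order can go ahead.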